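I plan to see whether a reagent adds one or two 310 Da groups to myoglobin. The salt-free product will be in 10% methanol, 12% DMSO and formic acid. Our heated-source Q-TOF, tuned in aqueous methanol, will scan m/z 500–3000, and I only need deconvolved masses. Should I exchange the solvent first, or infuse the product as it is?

Sodium adducts are the usual worry, but your product is salt-free.

You will be spraying a solvent you didn't tune in, which can move signal between charge states. That misleads when the answer depends on the intensity of a few preselected peaks. Roughly 5–15% DMSO can lower the charge even of acid-unfolded proteins, by two or three near 15%, despite its low volatility. Labs differ on this, so check it in the sample solvent whenever you pick a narrow window.

Here, though, you want a mass, and every charge state gives the same one. Myoglobin at 19+ lies near m/z 893 and at 16+ near 1060, both well inside your scan. Infuse the product as it is, deconvolve as usual, and look for 310 or 620 Da above the unmodified globin.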